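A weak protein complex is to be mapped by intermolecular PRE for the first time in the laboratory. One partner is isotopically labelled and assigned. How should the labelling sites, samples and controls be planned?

Put the spin label on the partner without isotopes and observe the assigned one.

1. Make three or four single-cysteine variants, replacing exposed native cysteines. Choose surface sites bordering the suspected interface, plus one remote site, or spread them evenly if it is unknown.
2. Attach MTSL, remove free label thoroughly, and confirm modification by mass spectrometry and unchanged binding by titration.
3. Start with 100 to 200 µM observed protein, using the Kd to choose a partner concentration giving appreciable binding. Exclude reductants.
4. Measure amide proton R2 before and after ascorbate reduction. In fast exchange, the difference scales with the bound fraction.
5. Check for nonspecific contacts with equimolar free nitroxide, such as TEMPOL. Excess untagged partner should compete away specific PREs.

Take one variant through first to settle the concentrations.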